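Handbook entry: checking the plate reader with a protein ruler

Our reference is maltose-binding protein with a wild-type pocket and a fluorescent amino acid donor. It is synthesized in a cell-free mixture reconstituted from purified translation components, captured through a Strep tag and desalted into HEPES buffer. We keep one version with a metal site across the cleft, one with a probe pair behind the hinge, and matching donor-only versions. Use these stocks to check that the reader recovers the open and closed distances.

The usual approach treats protein in buffer as open and protein in maltose as closed, and its weakness is the assumption that the pocket starts empty. That can fail for protein from mammalian cells, which may remain closed around an apparent host ligand despite extensive purification. Such material calls for W340A and 10 mM maltose. Our stocks are made from purified components and never meet cell contents or a maltose elution, so there is no source of that ligand. Use the ordinary procedure with the wild-type pocket.

1. Dispense each stock into wells containing buffer alone or 1 mM maltose. With a Kd of about 2 µM, occupancy = [L]/(Kd + [L]) exceeds 99%, so more sugar is unnecessary.
2. Include buffer blanks and subtract their signal, because background fluorescence makes quenching look weaker than it is.
3. Read the donor, add the metal acceptor and read again. The ratio of the second reading to the first, Q, cancels differences in protein amount between wells.
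4. Treat the donor-only versions identically and calculate E = 1 − Q/Q(donor-only). This corrects for dilution and for quenching unrelated to the engineered site.
5. Run a maltose series for each new batch. Efficiency should rise across the cleft and fall behind the hinge, leveling off near the predicted values. This confirms that the batch is folded and working.
6. Assign the open structure to the buffer wells and the closed structure to the maltose wells. Calculate r = R₀(1/E − 1)^(1/6), allowing a few ångströms of disagreement because the probes do not sit exactly on the β-carbons.
7. If the distance changes are somewhat small, average the Förster equation over a Gaussian and solve for its mean, because a spread of distances flattens the response. Use a full width at half maximum of 8 Å, and check 6–9 Å because that width is an assumption.

Record the four distances in the instrument log.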